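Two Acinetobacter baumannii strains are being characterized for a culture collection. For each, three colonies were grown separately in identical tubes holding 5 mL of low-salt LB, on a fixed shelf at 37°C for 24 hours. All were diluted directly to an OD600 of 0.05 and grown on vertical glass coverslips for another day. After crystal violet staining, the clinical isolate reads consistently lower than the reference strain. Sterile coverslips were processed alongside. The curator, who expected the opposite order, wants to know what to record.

Dismissing the low reading as a preparation artifact would throw away a valid comparison. That suspicion is justified when a weakly staining strain came from a shaken starter. Shaken starters give much less biofilm on glass at 24 hours than static ones, and equalizing OD does not remove the effect. Here every tube sat on a fixed shelf, with the same medium, volume and age, so the usual ratio can be derived and used.

1. Describe the reading. Within the instrument's linear range, absorbance is A = b + cY, where b is background, Y is attached stainable biomass, and c converts biomass to absorbance. Identical staining and extraction give both strains the same c.

2. Remove the background. Average the sterile coverslip readings to estimate b, and calculate S = A − b for every sample. This leaves S = cY.

3. Identify what determines Y. It depends on the strain, starting density, assay conditions and starter history. The last three were matched, so there is no difference in agitation to confuse with the strain difference.

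4. Summarize independent cultures. Average any coverslips that share a starter, then calculate the mean and standard deviation of the three culture values for each strain.

5. Form the ratio. R = mean S for the isolate / mean S for the reference. Because c cancels, R estimates relative stained biomass, and a value below one means that the isolate produced less.

6. Assess the uncertainty. Take logarithms of the culture values, calculate a two-sample confidence interval for the difference in means, and transform it back. This gives an interval for the ratio of geometric means, which is close to R when scatter is small.

7. Record the result with its conditions, namely static starters, glass, 37°C and 24 hours.

The curator can accept the order if the difference exceeds that uncertainty. Yield varies widely among strains, and a reference strain can outperform a clinical isolate. The entry should make no claim about viability, other surfaces or older biofilms.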